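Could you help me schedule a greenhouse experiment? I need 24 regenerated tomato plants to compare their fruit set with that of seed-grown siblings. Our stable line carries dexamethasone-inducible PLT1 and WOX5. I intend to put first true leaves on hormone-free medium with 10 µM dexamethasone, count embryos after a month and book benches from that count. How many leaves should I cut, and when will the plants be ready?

Change the induction before booking anything. Those plates will look productive, but the crowded structures will remain globular and leave you nothing to pot. Supply dexamethasone from a bead, which gives fewer embryos that can finish developing.

Drop 10 µl portions of sterile 1.6% alginate into excess 1% calcium chloride. Equilibrate for over an hour in liquid Murashige and Skoog medium with vitamins, 20 g/l sucrose and 0.5 g/l MES, pH 5.8, then in that medium plus 10 µM dexamethasone. Put the beads on the upper faces of young leaves lying on medium without hormones or inducer. A two-hour loading and one bead per leaf are reasonable guesses.

Expect embryos after about a month, and transfer them to inducer-free medium once they have cotyledons. Budget roughly eleven weeks from induction to shoots, plus time for rooting and hardening.

There is no established yield, so run a pilot, including solvent-only beads and a few leaves on your original medium. Divide 24 by the rooted plants obtained per bead-treated leaf, then add spares for potting losses.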